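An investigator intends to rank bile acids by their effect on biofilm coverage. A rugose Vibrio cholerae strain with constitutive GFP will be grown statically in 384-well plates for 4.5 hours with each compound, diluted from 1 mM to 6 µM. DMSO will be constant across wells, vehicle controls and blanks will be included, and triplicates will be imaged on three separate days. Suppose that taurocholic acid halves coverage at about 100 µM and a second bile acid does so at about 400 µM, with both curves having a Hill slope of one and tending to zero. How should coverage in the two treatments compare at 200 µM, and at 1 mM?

With a Hill slope of one and a lower plateau of zero, coverage as a fraction of the vehicle control is IC50/(IC50 + concentration), where IC50 is the concentration that halves coverage.

At 200 µM, taurocholic acid leaves 100/(100 + 200), or one third of control coverage. The second bile acid leaves 400/(400 + 200), or two thirds. At 1 mM, taurocholic acid leaves 100/1100, or about 9%, and the second leaves 400/1400, or about 29%.

One might wonder whether taurocholic acid lowers coverage simply by killing cells or slowing their growth. For that to explain the curve, it would have to be substantially inhibitory at around 100 µM. This is unlikely, because V. cholerae is adapted to the small intestine, where conjugated bile acids reach millimolar concentrations, and its outer membrane and efflux pumps protect it well. Even the top dose is below the several millimolar at which taurocholate forms micelles. The ranking also concerns coverage itself, so the predicted values follow from the stated curves whatever the mechanism. Constant DMSO and normalisation to vehicle wells make the two treatments directly comparable.

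The fourfold difference in potency does not produce a fourfold difference in coverage at either dose. The ratio of remaining coverage approaches four only when the concentration is far above both IC50 values. As the dose rises from 200 µM to 1 mM, that ratio grows, while the absolute gap shrinks from about 33 to about 19 percentage points because both curves are heading towards zero.

Taurocholic acid should therefore leave less biofilm at both doses. At 200 µM, expect about 33% of control coverage against 67%, or half as much as the second bile acid. At 1 mM, expect about 9% against 29%, or roughly one third as much.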